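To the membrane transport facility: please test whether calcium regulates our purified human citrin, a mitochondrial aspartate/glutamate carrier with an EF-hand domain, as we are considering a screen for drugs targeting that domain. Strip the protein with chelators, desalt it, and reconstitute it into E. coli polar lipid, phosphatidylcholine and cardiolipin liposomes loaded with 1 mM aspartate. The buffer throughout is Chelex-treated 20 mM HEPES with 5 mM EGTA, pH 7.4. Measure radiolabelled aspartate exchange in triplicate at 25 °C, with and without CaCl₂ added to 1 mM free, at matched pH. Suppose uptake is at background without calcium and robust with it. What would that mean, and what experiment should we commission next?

Your measurement would be radioactivity retained with liposomes, while your screen depends on calcium acting through the EF-hand domain. Between those lie two separate claims: that the counts represent exchange through citrin, and that calcium increases exchange by binding that domain.

Several obvious worries are already handled. Calcium binding to EGTA releases protons, but you are matching pH. Chelex and EGTA make the calcium-free condition credible, and robust uptake would show that stripping had not irreversibly ruined the protein. Calcium can aggregate or fuse these vesicles and alter their recovery, although that alone is less likely to turn background into robust uptake.

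The harder problem is that calcium changes the membrane's electrostatics. Your buffer contains little salt, and cardiolipin and the phosphatidylglycerol in E. coli lipid make the surface strongly negative. That surface repels aspartate, which is also negative. Reaching 1 mM free calcium takes about 6 mM CaCl₂, supplying the only free divalent cation at a concentration that binds these lipids and substantially reduces their surface charge. Aspartate access, or the carrier's behaviour in the bilayer, could therefore improve with no involvement of the EF-hands. This concentration is also far above the micromolar levels relevant to physiological signalling. Triplicates would reproduce such an effect faithfully.

A calcium titration would be suggestive, but lipid effects can saturate too. The direct test is to remove the proposed binding site while keeping the membrane and calcium treatment the same. If the response survives, it does not need that site. If it disappears in a protein that remains folded and incorporated, the domain becomes a credible target.

The result would show calcium-dependent uptake in this preparation, without establishing EF-hand regulation. I consider a membrane charge effect a serious, though unproven, risk. Hold the screen and commission the same assay comparing wild-type citrin with a mutant whose calcium-binding EF-hand is disabled, confirming comparable folding and incorporation. Include a 1 mM free magnesium arm for both proteins. Proceed only if activation is calcium-selective and lost in the mutant.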